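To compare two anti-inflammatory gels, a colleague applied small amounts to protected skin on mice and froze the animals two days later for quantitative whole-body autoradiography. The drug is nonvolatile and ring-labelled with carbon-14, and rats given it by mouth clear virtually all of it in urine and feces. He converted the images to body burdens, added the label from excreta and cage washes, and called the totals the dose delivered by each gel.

These totals are lower bounds, because neither sections nor excreta record exhaled carbon. Rat results cannot exclude that route in mice, nor can oral mouse results limit it. CO₂ may carry off something like a quarter of a small absorbed skin dose, though the evidence is too thin to support a correction. For each gel, keep matching mice in sealed, ventilated chambers for both days. Pull the outflow through paired isopropanol traps, then paired 1 N sodium hydroxide traps, all iced, and include those counts before comparing delivery.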